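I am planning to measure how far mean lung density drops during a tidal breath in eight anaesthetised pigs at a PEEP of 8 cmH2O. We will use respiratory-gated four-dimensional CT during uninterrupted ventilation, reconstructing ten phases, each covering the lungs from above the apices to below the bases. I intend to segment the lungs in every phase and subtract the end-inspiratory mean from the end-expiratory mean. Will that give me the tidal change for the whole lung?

Yes, it will. The occasion for concern is when one stationary slice is read as the same tissue throughout a breath. On contrast-enhanced dynamic CT of ventilated pigs, density climbs cranially at the level halfway from carina to diaphragm, so tissue sliding caudally probably conceals part of the inspiratory drop. That finding varies between labs, and anyone using a single slice should check the adjacent ones.

Your reconstructions contain both lungs completely at every phase. Tissue that leaves one slice enters another that you also count, so its movement along the body axis cannot change which tissue you average. You are also imaging during ongoing ventilation, which means that no breath hold has to stand in for a tidal breath.

Segment each phase with the same rules, and average over all lung voxels so that small slices do not get undue weight. Subtract the end-inspiratory mean from the end-expiratory mean for each pig, and summarise across the eight animals. Report that difference directly as the whole-lung tidal fall in density.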